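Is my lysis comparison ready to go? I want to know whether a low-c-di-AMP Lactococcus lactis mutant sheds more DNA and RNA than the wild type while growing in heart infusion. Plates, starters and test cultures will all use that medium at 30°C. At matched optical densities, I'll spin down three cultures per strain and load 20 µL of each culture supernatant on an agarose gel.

**Best answer**

A fragile strain in rich broth raises the question of whether cultivation will toughen it for a later challenge. Winter wheat shows how the past can intrude: leaf freezing tests rank hardiness better after weeks of natural frost, possibly because the membranes need that exposure.

With this kind of mutant, growth in heart infusion, glucose-M17 or salted broth can conceal subsequent lysis in water. That is why water-shock assays use unsalted glucose-yeast extract broth for final growth, with salt only as a rescue control.

However, such carryover needs an earlier environment and a different one for testing. You have just one, and lysis in that environment is exactly what you want to measure.

Go ahead as written. Heart infusion suits the job, since it avoids the fluorescent smears that glucose-M17 supernatants leave on gels. Run the strains side by side, and report the result as lysis during growth in heart infusion.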